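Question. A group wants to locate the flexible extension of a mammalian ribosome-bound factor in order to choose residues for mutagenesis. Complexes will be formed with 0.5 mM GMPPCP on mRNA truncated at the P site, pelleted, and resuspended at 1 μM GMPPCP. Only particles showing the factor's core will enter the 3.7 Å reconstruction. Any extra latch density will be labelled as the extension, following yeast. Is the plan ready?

Model answer. Loss of factor during pelleting is the obvious concern, but selecting particles that show its core deals with that.

The weakness lies in identifying something by position alone, at a site that the experiment has cleared. Cleared sites are open to any compatible solute, including one that was plentiful only at an earlier stage.

Truncation frees the latch's RNA-binding surfaces, and GMPPCP could occupy them while the real extension stays disordered and invisible. The group would then design mutants to break a contact that the protein never makes.

The labelling rule must change. On limited evidence, assembly nucleotide can probably remain at an empty latch after pelleting and a nominal 500-fold dilution, so it is the first candidate for compact density there. Measure the feature against a nucleotide in the map: GMPPCP is about 0.5 kDa, against about 8 kDa for a 70-residue domain. If it is small and unconnected, fit GMPPCP, then rival additives, validating with separate half-maps. Treat a convincing nucleotide fit as a probable preparation artifact. Choose mutations from this density only if it has protein features and the extension itself is conserved from yeast.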